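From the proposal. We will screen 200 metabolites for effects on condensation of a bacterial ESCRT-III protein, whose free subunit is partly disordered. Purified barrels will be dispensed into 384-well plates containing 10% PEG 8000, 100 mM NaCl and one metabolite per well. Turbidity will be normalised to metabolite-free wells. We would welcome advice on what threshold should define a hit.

Review. Any threshold assumes that the reference wells hold droplets, yet they receive protein in a highly assembled state. Subunits in that state probably have their mobile regions locked away, and crowding tends to aggregate the structures intact. Your baseline would be clumped barrels, so you would rank modifiers of aggregation and could miss those of condensation.

Please establish a droplet baseline first. Dissociate the barrels in 4 M urea before dispensing, and arrange for every well to finish at 3 M, verifying by light scattering and circular dichroism that the subunits are free and their cores folded. Check for spheres microscopically, then set the threshold from the variation among those reference wells. Repeat the baseline and each hit with an assembly-defective mutant in the absence of urea, where effects on free subunits should also appear.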